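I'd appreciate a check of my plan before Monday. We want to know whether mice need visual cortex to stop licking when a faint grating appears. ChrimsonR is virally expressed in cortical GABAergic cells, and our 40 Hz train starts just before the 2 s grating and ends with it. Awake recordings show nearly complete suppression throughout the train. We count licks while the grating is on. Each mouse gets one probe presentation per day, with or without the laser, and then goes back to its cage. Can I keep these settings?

Yes, keep them. Fast trains delivered to ChrimsonR-expressing inhibitory cells cause trouble when you need to assign a deficit to one of two adjacent task periods. Suppression can persist after the light, so a disturbance of the later period gets credited to the earlier one. Your entire measurement is made during illumination, and the next probe comes a day later. A tail of inhibition cannot alter licks already counted, and you have confirmed suppression over the window that matters.

Check power at the patch cable before each session and use the train you validated. Counterbalance laser and control days within each mouse, keeping thirst and grating contrast constant. Shield the implant and use a masking light on every probe so that the laser does not become a cue. Run opsin-free mice on the same schedule.

For each animal, calculate how much licking falls from its prelight baseline during the grating, and compare laser with control days. Include some laser-only probes to detect direct effects on licking. A weaker response to the grating, confined to opsin mice, would support a role for visual cortex.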